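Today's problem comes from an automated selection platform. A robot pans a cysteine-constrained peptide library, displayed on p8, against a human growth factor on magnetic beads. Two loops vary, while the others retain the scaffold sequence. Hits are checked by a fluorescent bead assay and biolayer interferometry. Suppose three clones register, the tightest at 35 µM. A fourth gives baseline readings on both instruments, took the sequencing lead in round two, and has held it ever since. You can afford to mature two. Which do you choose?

Taking the two tightest binders would write off the fourth clone as a fast grower, when it might be your best parent. Many peptide copies hold a phage on a bead, and repeated selection can enrich binding that neither instrument detects. Nor does today's affinity tell you how far a peptide can improve. So take the tightest binder and the sequencing leader, labeling the latter provisional, with binding unconfirmed. That choice matters most.

Next, question the leader using phage. Titrate it to find a usable signal and add a confirmed peptide as competitor. Inhibition suggests overlapping sites, while no inhibition leaves another site possible.

Then put an NNK codon at each non-cysteine position, one at a time, including the untouched loops. Pool the variants, pan about twice, and sequence. Call each amino acid's frequency at a position F0 before selection and F1 afterward. Score gains as (F1−F0)/(1−F0) and losses as (F1−F0)/F0. Conserved positions may support binding or folding, and preferences in untouched loops hint at extra contacts. Pan on beads without target too, and abandon the clone if recovery and preferences stay the same.

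Now fully randomize each untouched loop in its own library, holding the original binding loops fixed. Stay on p8, because you still need avidity.

Only then move about ten improved clones to monovalent p3, keeping those above twice background in ELISA. If none passes, continue on p8 or change parents. From those that pass, build p3 libraries with promising secondary loops fully randomized and the original loops softly randomized. Mixtures of 70:10:10:10 nucleotides mutate each residue about half the time.

Finally, synthesize and fold several descendants and measure them by SPR, since similar ELISA signals can conceal very different affinities. The evidence here is limited, and we don't know how often such parents win. That is why you run the controls and keep your confirmed binder going.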